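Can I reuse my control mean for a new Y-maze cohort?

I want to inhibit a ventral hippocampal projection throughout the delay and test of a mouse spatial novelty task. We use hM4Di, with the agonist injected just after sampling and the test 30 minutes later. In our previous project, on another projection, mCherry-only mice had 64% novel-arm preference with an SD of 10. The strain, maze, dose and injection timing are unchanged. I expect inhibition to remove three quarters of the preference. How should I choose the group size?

Yes, use your 64% and do an ordinary power calculation.

There is a similar-looking case in which a borrowed baseline misleads. When optogenetic light is moved from sampling into the delay and test, even opsin-free controls can sink to chance, leaving no deficit to find. Visual distraction is the suspected cause, although the evidence is limited. You are inhibiting with hM4Di, so no laser flashes while the mice explore. Your earlier controls also received the same injection at the same point, so any effects of handling or agonist are already included in their score.

1. Find the available preference. With the score defined as novel-arm time divided by time in both goal arms, chance is 50%, so your controls have a margin of 14 points.

2. Multiply by the fraction you expect to remove. The difference is D = 0.75 × 14 = 10.5 points, which puts the inhibited group at about 53.5%.

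3. Calculate the group size. For 80% power at a two-sided 5% level, n ≈ 16 × SD²/D². Here that is 1,600/110.25, which rounds up to 15 mice per group.

4. Allow for your usual exclusions. If you normally lose about one mouse in ten to misplaced injections or poor expression, prepare 17 per group. Set the exclusion rules beforehand.

5. Run new mCherry controls alongside the hM4Di mice and give both groups the agonist. Counterbalance which arm is novel and score blind to group. The old mean serves for planning, while the new controls provide the comparison.

6. Confirm that those controls exceed 50%, as you would in any novelty test. Then compare the groups and report the difference with its confidence interval.

Nothing in your design calls for a lowered baseline or an extra pilot, so you can go ahead and schedule the cohort.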